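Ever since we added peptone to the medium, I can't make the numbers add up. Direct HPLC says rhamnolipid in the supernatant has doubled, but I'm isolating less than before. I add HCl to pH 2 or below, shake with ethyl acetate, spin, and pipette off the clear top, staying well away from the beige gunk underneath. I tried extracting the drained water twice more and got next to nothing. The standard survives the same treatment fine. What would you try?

I would extract the beige gunk, because your missing rhamnolipid is probably in it, and use less acid next time. Peptone-derived peptides and other protein can collect at the interface and take rhamnolipid with them, and going to pH 2 or below may make that worse. That explains why the drained water is empty and why the standard, with nothing to trap it, behaves well.

To check, take a measured volume of supernatant through your usual routine and keep the gunk. Spin it hard, remove the liquid, and break it up in several volumes of methanol by vortexing and sonicating. Spin, repeat once, and run the pooled methanol on the HPLC. Compare total amounts in the gunk, top layer and water with what you started with.

If the gunk holds the difference, these are the fixes I would try, in order:

- Aim for pH 3, correcting any overshoot with NaOH before adding solvent. That is a starting point for minimal medium, and with peptone, pH alone may not clear the layer. Extract triplicate aliquots at pH 2, 3, 4 and 5, and choose by the amount in the ethyl acetate, since the water can be empty even when recovery is poor.
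- Keep the interface in the tube and extract it two or three more times with fresh ethyl acetate, dispersing it thoroughly. Spin harder, around 10,000 g for ten minutes if the tubes allow, since it also holds trapped solvent. Finish with a methanol wash if needed.
- If it stays bulky, use the precipitation deliberately. Leave the supernatant at pH 2 and 4 °C overnight, pellet it and extract the pellet with methanol. Dry that, then partition between ethyl acetate and water at about pH 3 to remove the peptides. Check the liquid above the pellet before discarding it.
- For small samples, remove protein first with two or three volumes of cold acetonitrile at neutral pH. Spin, evaporate the acetonitrile, then acidify and extract at your chosen pH.

If the gunk holds little, question the apparent doubling, since peptone components can overlap your peaks, especially with low-wavelength UV detection. Inject uninoculated peptone medium, and confirm the peaks in real supernatant by LC-MS if you can. Also spike standard into that supernatant before extraction, since poor spike recovery points to a real loss. In the meantime, freeze any gunk you still have, as the product may well be recoverable.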